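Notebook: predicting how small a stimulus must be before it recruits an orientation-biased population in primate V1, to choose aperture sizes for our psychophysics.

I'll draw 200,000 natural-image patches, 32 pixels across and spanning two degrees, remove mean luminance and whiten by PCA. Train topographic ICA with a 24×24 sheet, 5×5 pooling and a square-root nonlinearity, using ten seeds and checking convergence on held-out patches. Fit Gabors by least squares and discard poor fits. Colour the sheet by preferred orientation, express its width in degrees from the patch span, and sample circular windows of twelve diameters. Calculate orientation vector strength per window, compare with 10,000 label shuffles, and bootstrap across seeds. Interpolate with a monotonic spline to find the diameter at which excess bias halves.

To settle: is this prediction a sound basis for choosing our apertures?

The output I need is a diameter in visual degrees, so I should trace where those units come from. The training itself looks reasonable: 200,000 patches should support 576 components, and held-out patches and multiple seeds address unstable solutions. Discarding poor Gabors could thin some windows, and small windows look biased by chance, but shuffling among the retained units handles those counting effects.

The conversion from sheet width to degrees is harder to defend. Treating a window on a map as a stimulus aperture makes sense in real cortex, because cortex is retinotopic and has a measurable magnification. Does this sheet have either property? Topographic ICA places filters together when their response energies are correlated. That can produce local continuity in position, but nothing makes one traverse of the sheet equal one traverse of the patch. The two degrees calibrate the filters within the image, not the distances between units.

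Orientation domain size also depends heavily on the pooling neighbourhood. Five units out of 24, scaled to two degrees, gives roughly 0.4 degrees, and I would expect the halving diameter to track that ratio. Changing the pooling width or sheet size would move the prediction without anything changing in the primate. Seeds, shuffles and splines all share these settings, so they could give tight intervals around an arbitrary number. Selecting units by fitted Gabor centre would repair the geometry, but still would not supply the number of orientation columns per degree, which changes steeply with eccentricity.

I am confident that this prediction risks putting the apertures at the wrong scale, and I would not use it. My one change is to derive the range from cortical dimensions instead: take an orientation map with a period of roughly 0.7 millimetres for macaques, or somewhat more for humans, project each aperture onto it using magnification at the tested eccentricity, blur for receptive field size and scatter, and calculate bias within that footprint.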